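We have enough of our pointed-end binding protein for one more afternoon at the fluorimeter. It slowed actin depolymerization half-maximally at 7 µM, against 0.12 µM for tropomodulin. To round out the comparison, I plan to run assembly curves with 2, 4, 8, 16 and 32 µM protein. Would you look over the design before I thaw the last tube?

Move most of those doses far lower. Stopping addition can require roughly a hundredfold less capper than slowing loss, so all five might sit on the plateau. Only one family is known to me to behave this way, so retain some high points.

Try 0, 3, 10, 30, 100 and 300 nM, plus 1, 3 and 10 µM, with tropomodulin alongside. Use barbed-end-capped seeds and 2 µM pyrene actin. Fit normalized initial slopes to a hyperbola, extending the range if necessary. Report that midpoint as an apparent dissociation constant, and 7 µM as the depolymerization IC50.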